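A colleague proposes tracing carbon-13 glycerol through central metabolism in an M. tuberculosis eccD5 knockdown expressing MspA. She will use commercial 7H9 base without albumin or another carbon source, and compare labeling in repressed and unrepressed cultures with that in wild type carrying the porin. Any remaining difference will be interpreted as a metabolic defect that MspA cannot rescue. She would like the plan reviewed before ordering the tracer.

The usual first precaution with MspA is omitting copper, which probably will not suffice. Zinc at its 7H9 level also inhibits this knockdown, though iron does not. In her medium it lags even unrepressed, while the wild-type porin control grows normally, so toxicity could be misread as unrescued metabolism.

She should make base without added zinc, copper, ferric ammonium citrate or sodium citrate, containing 0.5% glycerol and 0.01% tyloxapol. After confirming rescue with unlabeled glycerol against wild type, which grows more slowly there, she should label every strain in that medium.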